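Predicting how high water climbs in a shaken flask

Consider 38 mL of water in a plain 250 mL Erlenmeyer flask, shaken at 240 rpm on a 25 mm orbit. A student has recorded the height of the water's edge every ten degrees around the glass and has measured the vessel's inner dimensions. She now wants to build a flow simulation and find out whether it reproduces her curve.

The decisive step is joining base and cone smoothly. With maximum inner radius R, corner radius r and cone angle α from vertical, carry the corner through 90° + α, to height r(1 + sin α) and radius R − r(1 − cos α).

Simply stacking a cone on a quarter torus leaves a kink. Static reasoning calls this harmless, yet it probably disturbs the passing flow, and it can lower crest and tail by as much as 15 mm and add a false shoulder. Adjusting wetting barely helps. Evidence on the size is limited; running both shapes reveals it for a given case.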